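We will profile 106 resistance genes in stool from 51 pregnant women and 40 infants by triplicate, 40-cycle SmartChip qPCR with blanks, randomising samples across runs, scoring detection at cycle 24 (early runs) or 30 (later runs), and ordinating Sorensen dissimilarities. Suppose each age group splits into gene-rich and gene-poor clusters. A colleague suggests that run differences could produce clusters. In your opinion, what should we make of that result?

The detection cutoff changes from cycle 24 in early runs to cycle 30 in later ones. Six cycles correspond to roughly a 64-fold difference in template at ideal efficiency, so a gene crossing threshold at cycle 27 is absent in an early run and present in a later one, even in the same stool sample.

This would matter little if few genes fell in that window, but resistance genes in stool span several orders of magnitude in abundance, and many are likely to. Sorensen dissimilarity uses only presence and absence, giving those scarce genes the same weight as abundant ones. Later samples will tend to look gene-rich and early samples gene-poor, which is exactly the proposed result. Randomisation protects the age comparison from confounding, but it also places both women and infants under each cutoff, producing the split within both groups. Triplicates and blanks cannot correct a difference in scoring rules.

Your colleague is therefore probably right, and the clusters should not be interpreted as biological resistance profiles. Rescore all raw Ct values with one cutoff that the blanks and assay performance support. Every run went to 40 cycles, so this needs no new laboratory work. Then repeat the ordination, colour the points by run, and test run alongside age group by PERMANOVA. If the split disappears, the cutoffs created it. Only clusters that persist and contain both early and late samples merit a biological explanation.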